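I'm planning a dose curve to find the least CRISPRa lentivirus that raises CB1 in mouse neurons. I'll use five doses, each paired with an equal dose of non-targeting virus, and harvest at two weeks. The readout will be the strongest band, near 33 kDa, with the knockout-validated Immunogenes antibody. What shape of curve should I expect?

Most people would worry that viral load itself alters expression, but your dose-matched controls account for that.

My concern is that the most abundant component is speaking for a mixture. A steady majority can conceal a large change in a minority. In drug suspensions, average particle size can hold constant while a few large needles grow, probably fed by dissolving fine particles, and it takes microscopy to reveal them.

Your strong band could be that steady majority. The curve may then stay almost flat, leading you to use too much virus or reject an effective guide.

Cnr1 activation can leave the 33 kDa band essentially unchanged while the fainter 45 kDa band climbs two- to fivefold. A knockout cannot tell you which band will follow increased expression, and adding them would still flatten the curve. Make 45 kDa your primary readout, establish both linear ranges with diluted lysate, and plot each band against dose, relative to its matched control. Not every lab finds this split, so check it and compare the direction with Cnr1 mRNA.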